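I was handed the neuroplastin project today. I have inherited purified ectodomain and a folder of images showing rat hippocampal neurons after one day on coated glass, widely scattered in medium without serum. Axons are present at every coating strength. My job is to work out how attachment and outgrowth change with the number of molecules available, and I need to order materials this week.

Would those axons have grown anyway? Cells seem to condition glass with their own proteins, which could drown out neuroplastin. I need a surface where nothing else offers a grip. I'll order gold nanodot arrays at several known spacings and fill the gaps with polyethylene glycol (PEG). Nickel-loaded linkers on the gold will hold the ectodomain by a membrane-proximal His tag, fixing orientation while spacing sets density. Other labs' findings disagree, so I'll check my neurons on untreated glass first. My PEG-only control must stay practically empty until fixation.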